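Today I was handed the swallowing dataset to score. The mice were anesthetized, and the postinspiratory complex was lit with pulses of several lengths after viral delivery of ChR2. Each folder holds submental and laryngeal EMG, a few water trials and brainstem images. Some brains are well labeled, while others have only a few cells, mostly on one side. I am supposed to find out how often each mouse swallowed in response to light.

I would have expected submental silence in the poorly labeled mice, but partial recruitment can activate both muscle groups out of order. Counting paired bursts would therefore exaggerate swallowing.

I'll measure laryngeal minus submental peak time and plot burst length against pulse length. Swallows should give positive lags, outlast brief pulses and keep a steady duration. Paired bursts with negative lags that stay inside the pulse and stretch with it get their own column, apart from laryngeal activation. The expression link is tentative, so I'll check it against blinded counts from each side.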